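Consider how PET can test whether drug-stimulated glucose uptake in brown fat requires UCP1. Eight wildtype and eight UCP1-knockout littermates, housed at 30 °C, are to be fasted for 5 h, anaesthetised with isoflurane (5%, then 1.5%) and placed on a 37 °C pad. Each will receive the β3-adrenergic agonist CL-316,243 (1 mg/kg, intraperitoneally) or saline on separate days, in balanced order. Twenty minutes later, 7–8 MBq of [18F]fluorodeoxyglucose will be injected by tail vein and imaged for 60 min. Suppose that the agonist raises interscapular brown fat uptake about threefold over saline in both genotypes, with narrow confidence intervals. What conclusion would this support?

Let's take the brown adipocyte's view. After housing at 30 °C and a short fast, we are lipid-rich and receiving little sympathetic drive. Isoflurane arrives, and the warm pad keeps cold stress low in either genotype. Then the agonist reaches our β3 receptors, and cAMP rises within minutes. The drug is still acting when tracer arrives twenty minutes later, and we spend the next hour importing and trapping it.

Could anaesthesia have taken us out of the state of interest? Isoflurane dampens brown fat activation, and warm housing lowers wildtype UCP1, so our response may be below its maximum. However, the drug bypasses the nerves, and a threefold rise over saline in the same animals shows that a substantial response survives.

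Could we merely be sitting in more radioactive blood? The vascular space is a small fraction of the tissue, and blood activity falls during the hour while phosphorylated tracer accumulates. Extra blood volume is therefore unlikely to triple the late signal. Meanwhile, we have ways to take up glucose without uncoupling, because adrenergic signalling and any accompanying insulin rise can recruit transporters, and glucose can feed lactate production and lipid turnover.

We can conclude that UCP1 is not required for acute β3-agonist-stimulated glucose uptake in brown fat under these conditions, with the fold response essentially preserved in knockouts. This does not show that knockout fat produces heat normally, since the tracer reports glucose uptake, or that the same independence holds during cold exposure.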